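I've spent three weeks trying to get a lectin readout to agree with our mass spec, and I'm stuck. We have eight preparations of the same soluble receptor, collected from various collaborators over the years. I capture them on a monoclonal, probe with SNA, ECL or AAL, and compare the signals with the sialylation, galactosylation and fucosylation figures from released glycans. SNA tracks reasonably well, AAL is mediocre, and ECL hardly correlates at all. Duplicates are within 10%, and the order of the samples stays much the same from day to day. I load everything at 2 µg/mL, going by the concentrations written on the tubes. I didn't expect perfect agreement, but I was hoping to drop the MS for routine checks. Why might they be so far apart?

The lectins and MS are probably measuring different things, with unequal loading adding scatter. Your reproducibility suggests the technique is fine.

- ECL sees uncapped galactose, whereas MS galactosylation usually includes galactose under sialic acid. Recalculate using only terminal galactose. Likewise, compare SNA with α2,6 sialylation where known, and AAL with fucoses per glycan.
- Tube concentrations from different labs can easily be out twofold, and old preparations may capture poorly. MS percentages ignore this, but lectin signals don't. Remeasure all eight by one method, then normalise to captured receptor in parallel wells, using an antibody against another epitope or a tag.
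- The capture antibody has its own glycans, which AAL in particular can bind. Run wells without receptor, and if they're high, use deglycosylated or periodate-treated antibody.

Do the recalculation first, since it costs nothing. Then run one plate with each preparation titrated from about 0.1 to 10 µg/mL, detecting with both antibody and lectins. That exposes loading differences and shows whether saturating the capture antibody would even them out.

Any remaining mismatch may reflect glycan accessibility, O-glycans or too narrow a range among eight samples. Also look for yeast-made, high-mannose preparations, which can bind ECL without carrying galactose. This doesn't hold everywhere, so test any with β1-4-galactosidase, and leave them out of the ECL calibration if their signal survives a complete digest. Mixtures of untreated and neuraminidase-treated receptor make a useful calibration series for SNA and ECL.

Lectins could then handle routine checks against one reference preparation, with MS kept for new sources and outliers.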